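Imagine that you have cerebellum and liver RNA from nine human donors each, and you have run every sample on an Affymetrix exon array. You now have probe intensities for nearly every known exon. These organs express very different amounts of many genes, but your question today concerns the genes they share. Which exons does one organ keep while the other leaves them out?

We answer with the splicing index, the exon's log2 change minus its gene's. Suppose a gene rises with no change in splicing. If your exon estimate says two units and your gene estimate says three, you get minus one and announce skipping. Reverse the change and you announce inclusion. That is the trap in using PLIER for exons and IterPLIER for genes: the gene estimate tends to move further. Stricter p-values will not rescue you, because the error is systematic.

Instead, measure both with RMA, meaning background correction, quantile normalization and median polish. Run `apt-probeset-summarize -a rma` twice, giving core probesets to `-s` and core meta-probesets to `-m`. Keep uniquely hybridizing exons detected in either organ, within genes that have at least half their exons detected in each. Take exon minus gene for every sample, and compare the organs.

Then always graph the index against gene fold change on the log2 scale. You want a level cloud, with a correlation near zero. That tells you this bias is gone, but only an independent assay such as RT-PCR tells you a given event is real.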